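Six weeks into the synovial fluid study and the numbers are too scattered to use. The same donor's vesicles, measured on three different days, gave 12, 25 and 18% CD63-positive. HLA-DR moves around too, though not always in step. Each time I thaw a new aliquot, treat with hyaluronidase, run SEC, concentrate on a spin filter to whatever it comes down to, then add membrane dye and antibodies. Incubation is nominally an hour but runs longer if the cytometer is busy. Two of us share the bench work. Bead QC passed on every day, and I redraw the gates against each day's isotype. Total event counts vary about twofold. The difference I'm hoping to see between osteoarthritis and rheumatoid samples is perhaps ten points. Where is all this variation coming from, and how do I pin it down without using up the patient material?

My best bet is the staining step. Your concentrate ends up at a different volume each time, so the amount of dye and antibody per vesicle changes, which fits the twofold spread in counts. These are the causes I'd tackle, likeliest first.

1. Vesicle input and staining volume vary. Bring every concentrate to a fixed volume, count it, and stain a fixed particle number in a fixed volume. CD63 can read low in a small, crowded reaction even when antibody seems saturating, so check each marker separately. Titrate the dye too, since it sets your denominator.
2. Incubation time varies. Binding may still be rising at an hour, at different rates for each antibody. Stop it on a timer by diluting, and check how long diluted tubes hold on ice.
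3. The gates move. With dim markers, small shifts can be worth many points, and bead QC won't catch that. Use fixed gates in calibrated fluorescence units, keeping the isotype as a check.
4. The preparation varies. Standardise hyaluronidase dose and time, SEC fractions and filter spins between the two of you.

Start by reanalysing your existing files with one gate, which costs no sample. Then plot percent positive against event count, incubation time and operator. Positivity falling as counts rise points to incomplete staining, while steady positive counts with changing totals point to dye or background.

Next, pool leftovers or surplus arthrocentesis fluid, make one large prep, and freeze single-use aliquots. On one day, stain duplicates at half, normal and double input for 30, 60 and 120 minutes. Also compare 25 with 100 µL at the same vesicle number and antibody concentration, and choose conditions where neither more volume nor fewer vesicles raises the percentage. Include dye-only, antibody-only and detergent controls, plus a dilution series to exclude swarming.

With the best conditions fixed, have both of you stain that prep on three days, then each process the raw pool three times. Scatter in the first test comes from staining or measurement, and any extra in the second comes from preparation.

Resume patient samples once the between-day SD is around two points. Run the pool every time and mix osteoarthritis and rheumatoid samples in each batch, so any remaining drift affects both groups equally.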